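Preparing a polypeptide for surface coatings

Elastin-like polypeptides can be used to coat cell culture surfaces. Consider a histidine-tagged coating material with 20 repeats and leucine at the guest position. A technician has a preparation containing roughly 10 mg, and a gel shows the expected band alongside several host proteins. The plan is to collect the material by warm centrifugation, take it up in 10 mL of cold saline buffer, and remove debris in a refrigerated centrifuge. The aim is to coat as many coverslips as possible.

This plan relies on cooling to reverse aggregation, which is unsafe for a short, hydrophobic chain. Such a material assembles at around 15–20 °C yet can remain aggregated at 5 °C, even though much longer versions dissolve readily. The refrigerated spin then removes the coating material with the debris. The main protections are brief warming and sonication on ice before that spin.

1. Reduce the number of temperature cycles. Lysis in 8 M urea followed by metal-affinity purification can leave only one cycle necessary.
2. Warm just until the protein aggregates, centrifuge promptly, and put the pellet straight on ice. Time at room temperature counts as heating.
3. Resuspend in ice-cold buffer, staying below 0.4 mg/mL throughout cycling where practical. Ten milligrams needs more than 25 mL, so 30 mL is a better choice than the planned 10 mL. Extra buffer alone may not dissolve precipitate that has already formed.
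4. Sonicate in an ice-filled bath for 30 minutes, replenishing the ice. A pellet may take longer.
5. Examine an unspun sample by dynamic light scattering at 5 °C in a prechilled cuvette. Free chains measure under about 10 nm, and aggregates measure hundreds of nanometers or more. Host contaminants also scatter, so if they remain, spin a small sample and compare its pellet and supernatant on a gel.
6. If product is still insoluble, add cold buffer and sonicate again. Centrifuge the batch only after it dissolves.
7. Sonicate concentrated stocks on ice again whenever they are thawed for coating.

These settings come from one family of tagged constructs, without measured yields, and other laboratories have had mixed results. Confirm recovery on a small portion of your own material, particularly before working above 1 mg/mL.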